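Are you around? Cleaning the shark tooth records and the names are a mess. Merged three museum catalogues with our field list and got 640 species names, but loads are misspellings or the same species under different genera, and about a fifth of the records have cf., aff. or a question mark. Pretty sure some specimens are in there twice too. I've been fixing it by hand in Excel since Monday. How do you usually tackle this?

I'd stop editing records and build a lookup table, so you fix each name only once. Keep the originals untouched, list the unique names, and add columns for corrected spelling, qualifier, accepted name and source. Your fixes since Monday become its first entries.

Load that list into OpenRefine, which is free. Move cf., aff. and question marks into the qualifier column first, then cluster with fingerprint followed by Levenshtein distance 1 or 2. Approve merges yourself, since distinct species can differ by a letter. Match the results against the Paleobiology Database and check leftovers in Shark-References. Sorting by epithet, author and year exposes most genus transfers. Then join the table back with XLOOKUP.

For analysis, I'd count cf. and question-marked records as the named species, keep aff. separate because it usually implies a different species, and rerun without the uncertain records to see whether it matters.

Do duplicates last, matching on institution plus a standardised catalogue number. Then flag matches on locality, horizon, collector and date, especially between your field list and the museums. Check those before removing any, since one bed can yield many teeth of a species and one number can cover a whole lot.

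Start with the commonest names, which will settle most of your records quickly.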